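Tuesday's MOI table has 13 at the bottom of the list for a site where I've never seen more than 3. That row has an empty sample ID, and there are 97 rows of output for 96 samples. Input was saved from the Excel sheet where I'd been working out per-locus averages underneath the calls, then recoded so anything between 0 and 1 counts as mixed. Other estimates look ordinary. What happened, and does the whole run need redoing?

Your row of per-locus averages almost certainly got read as a 97th sample. Any locus that varies across the samples has an average between 0 and 1, so the recoding made that row mixed nearly everywhere, which looks like an infection with many strains. That explains the blank ID, the extra row and the 13.

To confirm, open the actual input file and look at the last row. Delete it, then check that the remaining 96 IDs match your sample list.

If your method estimates each sample independently, using counts or fixed allele frequencies, the other 96 results stand and you can just drop that row. If it estimates allele frequencies from the same data, as THE REAL McCOIL does, the false sample will have nudged them slightly. In that case I'd rerun on the cleaned file before reporting, expecting little change beyond a borderline sample or two. No lab work needs repeating.

Either way, recalculate any site summaries from Tuesday's table, since that one row raises the mean MOI by about 0.1. Also check that the recoding didn't turn any 0 or 1 calls or missing values into mixed calls. For next time, keep the averages on a separate tab and have the script stop if it finds a blank ID or an unexpected sample count.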